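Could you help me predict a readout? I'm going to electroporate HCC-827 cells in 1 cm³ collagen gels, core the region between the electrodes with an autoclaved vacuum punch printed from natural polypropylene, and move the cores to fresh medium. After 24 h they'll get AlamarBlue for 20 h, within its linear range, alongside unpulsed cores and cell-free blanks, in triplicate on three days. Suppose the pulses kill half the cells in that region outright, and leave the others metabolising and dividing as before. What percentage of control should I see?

Let's start with what the dye reports. Metabolising cells reduce resazurin to fluorescent resorufin, so within the linear range our blank-subtracted signal follows the number of living cells, summed over the 20 h incubation. If a control core starts with N cells, a pulsed core starts with N/2. The survivors divide as before, so both populations grow by the same factor during recovery and assay, and the ratio stays at one half.

What else could give us signal? Cells killed outright might briefly retain some reducing activity, but they lose their cofactors and cannot regenerate them. To lift the reading even to 60%, they would need a fifth of the activity of their living counterparts a day later, which is implausible. Background reduction by medium and collagen comes off with the blanks.

What could hide signal? We might worry that the printed punch sheds something toxic. However, natural polypropylene is quite inert, tolerates autoclaving and touches the gel only briefly before the core enters fresh medium. The unpulsed cores meet the same punch, so any fractional loss at the cut edge cancels. To shift the ratio, it would have to harm pulsed survivors substantially more than controls, and we have little reason to expect that.

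We could also ask whether slow diffusion through the gel hides cells in the fuller control cores. Collagen gel is mostly water, and a small dye travels several millimetres in 20 h. Serious dye depletion would also break the linearity you have specified. If the pulses killed nothing, then, we should read about 100%, with nothing here likely to mimic a halving.

So we should see about 50% of control, calculated as the pulsed signal minus blank, divided by the unpulsed signal minus blank, for equally sized cores.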